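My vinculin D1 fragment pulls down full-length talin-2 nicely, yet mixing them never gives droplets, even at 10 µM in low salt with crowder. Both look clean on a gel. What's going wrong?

Most likely nothing is wrong with your proteins, and D1 simply cannot build a network. It binds talin's vinculin-binding helices very well, which explains the pull-down, but each D1 holds only one helix. It therefore decorates talin without linking one talin to the next. Condensation needs those links, and D1 lacks the rest of vinculin, including the proline-rich linker and the tail, which can self-associate. More protein or crowder is unlikely to make up for that.

I would switch to full-length vinculin with both head-tail contacts disrupted, combining N773A/E775A in the head with K944Q/R945Q/K1061Q in the tail. Wild type will mostly stay closed, and N773A/E775A alone weakens only one contact, so expect neither to condense closed talin under these conditions. Try 1 to 10 µM of each protein at pH 7.5 in 50 mM KCl and 0.25% methylcellulose, counting the salt from your stocks. Image near a passivated coverslip over an hour.

The second possibility is that talin remains too closed. A pull-down can detect a small accessible fraction, so it does not show that most of your talin is open. If the fivefold mutant is not enough in your buffer, add an integrin beta1D tail peptide, titrating up to a large molar excess, or use talin-2 with a weakened F3-R9 contact (E1772A).

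To separate these in one session, set up talin alone, talin with D1 and talin with the fivefold mutant, each with and without peptide. If swapping the vinculin is enough, the fragment was the problem. If droplets appear only with peptide, talin activation is also limiting. Talin and peptide can condense on their own, so look for vinculin enrichment and a lower threshold concentration before crediting vinculin. If every well stays clear, recheck the final salt and run talin on size exclusion.

If you need to stay with D1, try making it bivalent with a GST or coiled-coil fusion, bearing in mind that this is an engineered crosslinker. Titrate it, because a large excess can saturate talin without bridging. Keep your monomeric D1, which makes a useful negative control and a competitor for testing whether droplets depend on talin-vinculin binding.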